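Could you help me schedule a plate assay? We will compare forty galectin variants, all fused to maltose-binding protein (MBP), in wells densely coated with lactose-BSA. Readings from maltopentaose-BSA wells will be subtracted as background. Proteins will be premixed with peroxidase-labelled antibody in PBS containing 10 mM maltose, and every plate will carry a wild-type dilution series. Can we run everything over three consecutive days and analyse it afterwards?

Day-to-day drift would be most people's worry, but the wild-type series on each plate lets you correct for it. What your timetable lacks is a pause to confirm that a soluble blocker works against a coating that the blocked protein likes better. A site can be almost fully occupied in solution and still end up attached to such a surface, probably because proteins joined by an antibody seldom release together.

Your background wells offer MBP just such a coating. On glycan arrays, the tag can stay on maltotriose and longer maltodextrins despite 10 mM maltose. I can only suspect the same in wells, but if it happens you will subtract too much, and weak variants will look inactive after you have used up all three days.

Put a pilot day first, and try maltotriose, which MBP binds roughly six times more strongly. On arrays it removes the residual signal at 10 mM during binding with 1 mM in the washes, though the evidence for the wash is thinner. Test MBP alone at your working molarity, with your antibody, using no sugar, maltose or maltotriose after a 15-minute preincubation. Include plain BSA wells, and check that the wild-type lactose signal survives. With adequate blocking, the tag's maltopentaose reading should fall to the plain BSA level. If it stays high, lower the protein or raise the maltotriose in the washes. Book the three days once that control is clean.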